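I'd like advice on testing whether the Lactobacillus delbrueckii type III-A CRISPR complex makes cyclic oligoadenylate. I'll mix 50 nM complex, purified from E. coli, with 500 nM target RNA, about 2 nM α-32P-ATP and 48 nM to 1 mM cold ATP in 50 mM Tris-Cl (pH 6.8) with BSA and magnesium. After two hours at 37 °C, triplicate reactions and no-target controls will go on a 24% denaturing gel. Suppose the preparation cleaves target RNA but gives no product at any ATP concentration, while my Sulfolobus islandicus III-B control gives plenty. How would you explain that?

Target cleavage shows that your complex is assembled, carries the right crRNA and binds its target. However, cleavage is performed by Csm3, whereas cyclic oligoadenylate is made by the Palm domains of Cas10 (Csm1), so a complex can have one activity without the other. The Sulfolobus control shows that the labelled ATP is usable and that the gel displays the products.

The titration makes the negative fairly strong. At the low end, enzyme and ATP are about equimolar, so even one turnover in two hours would convert much of the label. At the high end, 1 mM ATP should support an enzyme with weak substrate binding. Csm3 does eventually destroy the activating RNA, but a tenfold excess of target should allow repeated rounds of activation.

Could magnesium be the wrong metal? This Cas10 would need to be essentially inactive with it, since a mere preference for manganese would still leave some product in so sensitive an assay. Palm domains use two-metal chemistry that magnesium ordinarily supports, as it does in your control. A strict requirement for another metal is therefore an unlikely explanation, and pH 6.8 at 37 °C is reasonable for a Lactobacillus enzyme.

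I take your target to be the usual activating kind, with a 3′ flank that cannot pair with the crRNA's 5′ tag. The explanation then most naturally lies in Cas10 itself. Some type III systems have lost cyclase function through changes in the GGDD motif or ATP-binding pockets, and can defend through target-activated DNA cleavage by the HD domain. Aligning your Csm1 with active homologues may identify such a change.

The most likely explanation is that this complex is a functional RNA-guided nuclease whose Cas10 makes little or no cyclic oligoadenylate. Report it as having no detectable synthesis under conditions that support target cleavage.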